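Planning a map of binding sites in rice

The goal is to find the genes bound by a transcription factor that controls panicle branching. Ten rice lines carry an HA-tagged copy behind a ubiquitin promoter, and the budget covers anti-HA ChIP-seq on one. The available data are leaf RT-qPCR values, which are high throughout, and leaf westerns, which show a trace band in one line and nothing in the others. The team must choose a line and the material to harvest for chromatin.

ChIP needs tagged protein in the harvested cells, so begin with what sets its abundance. Let m be the transcript level, s the translation rate per transcript, and k the degradation rate constant. In a simple model, protein P changes as

dP/dt = sm − kP,

and settles at P = sm/k.

A constitutive promoter keeps m high, but it does not control k, which can differ among tissues. If k is large in leaves, P can fall below detection even in a good line. Choosing by RNA alone, or by the lone trace band, could therefore waste the sequencing budget. The procedure follows from this relation.

1. Seek a tissue where the protein lasts. The best first candidate is wherever the native gene peaks, probably young panicles here. Confirm that with expression data or qPCR of wild-type organs, and raise spare transgenic siblings for dissection.

2. Test the candidate, since the link between native expression and stability rests on sparse, qualitative evidence. Blot panicles and leaves alongside their nontransgenic counterparts. Include transfected protoplasts as a positive control, remembering that a very large m can yield a band despite a large k.

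3. Lower k to investigate the blanks. Expose leaf protoplasts from a stable line to 50 µM MG132 or DMSO alone, and lyse them after zero, two and four hours. A band building up only with the inhibitor implicates the proteasome, although it does not measure k. Accumulation requires continuing translation, which explains why inhibitor in the lysis buffer cannot substitute.

4. Compare all ten lines in the successful tissue at a single stage, so that k is as similar as possible.

5. Verify function through mutant complementation or comparison with an untagged version, because P says nothing about whether the tag impairs activity.

Prepare chromatin from a line with detectable, functional protein, using the tissue and stage that gave the band.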